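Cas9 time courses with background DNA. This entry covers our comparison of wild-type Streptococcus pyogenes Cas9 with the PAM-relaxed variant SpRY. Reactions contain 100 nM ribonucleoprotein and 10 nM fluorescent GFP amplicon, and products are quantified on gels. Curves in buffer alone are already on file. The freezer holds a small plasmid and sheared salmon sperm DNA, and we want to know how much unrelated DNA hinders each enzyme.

1. Measure active enzyme from an equimolar enzyme and target endpoint, because half may be inactive.
2. Titrate each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. This matters most, because equal masses can inhibit very unequally. At the top dose, expect plasmid mainly to slow cutting, while salmon DNA can leave most target uncut by wild-type and give no detectable SpRY product.
3. Premix target and competitor before adding enzyme, so it meets both together.
4. Sample from seconds to two hours, since low plateaus arrive early. If curves are flat, lower the dose first. Compare enzymes where both give product.
5. Fit the fraction of total target cleaved to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), dropping a poorly defined second phase. Report free amplitudes alongside rates, because wild-type yield can collapse with little further slowing. Report flat curves as detection limits.
6. Confirm with another guide and a gel shift using inactive Cas9. Reduced target occupancy supports sequestration, although why the two DNAs differ remains unresolved.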